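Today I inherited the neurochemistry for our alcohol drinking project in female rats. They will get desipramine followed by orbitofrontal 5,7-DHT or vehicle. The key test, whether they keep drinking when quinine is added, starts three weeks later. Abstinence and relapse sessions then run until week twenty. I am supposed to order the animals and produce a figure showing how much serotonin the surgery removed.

My first thought was to use the week-twenty brains, but what would they show? Local infusion largely spares the raphe cell bodies, and axons probably regrow. Orbitofrontal serotonin can be down about 80% at three weeks and fully restored by about three months. Medial prefrontal cortex stays partly depleted, but that is not our target. I should predict roughly 100% of sham.

So my figure needs its own rats, infused identically, with their own shams, and collected as quinine testing starts. For 80% power at two-sided alpha 0.05, I need 16 × (SD/difference)² + 1 per group. Assuming an SD of 40 points and a deficit of 80 gives five, so I will order six per group to cover losses.

Those planning values come from limited work in males, so I will pilot the timing in females. Any claim about depletion during relapse will need another collection then. I will report the final assay as a description of recovery, and I will not drop any drinker for having normal serotonin.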